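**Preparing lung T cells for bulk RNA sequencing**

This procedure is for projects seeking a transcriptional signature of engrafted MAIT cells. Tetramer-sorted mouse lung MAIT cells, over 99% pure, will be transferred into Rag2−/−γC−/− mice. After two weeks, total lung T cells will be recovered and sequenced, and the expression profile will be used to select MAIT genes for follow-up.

Treat recipients briefly with anti-CD4 plus anti-CD8 soon after transfer. Otherwise conventional T cells grow to nearly a tenth of the graft, and their transcripts enter the signature.

1. Inject 0.1 mg of each antibody intraperitoneally on day 2 and on day 5 or 6, then stop. This makes conventional cells undetectable with little change in eventual MAIT frequency. Subset preservation with longer dosing isn't established.
2. Harvest two weeks after transfer, when the graft is stable. It still contains CD4+, CD8+ and double-negative MAIT cells.
3. Before making libraries, compare treated and untreated pilot hosts from one sort. Confirm removal of tetramer-negative T cells and obtain absolute subset counts, because percentages can hide losses.
4. If a coreceptor stain is blank, exclude masking by residual antibody, which can mimic depletion.
5. Improve sorting or depletion if contaminants persist. Report any subset reduction, because it could shift a bulk profile.
6. Once purity is confirmed, sequence treated grafts and interpret the signature as coming from all three subsets.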